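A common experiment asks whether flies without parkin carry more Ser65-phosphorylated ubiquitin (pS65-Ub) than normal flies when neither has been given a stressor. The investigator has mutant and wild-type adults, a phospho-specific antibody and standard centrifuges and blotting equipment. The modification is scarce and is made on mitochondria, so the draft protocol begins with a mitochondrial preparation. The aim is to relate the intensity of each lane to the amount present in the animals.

A lane reports the amount in the animal multiplied by the share that survives preparation. Let H be the pS65-Ub on structurally normal mitochondria and D the amount on damaged ones, with recoveries h and d. For comparable input and loading:

Signal ∝ hH + dD.

Young wild types have almost no D. Assuming, for simplicity, that H is similar in both genotypes:

Measured mutant/control ratio = 1 + (d/h)(D/H).

The true ratio is 1 + D/H, so the measurement is faithful only when d equals h. As d falls, the genotypes look increasingly alike.

Differential centrifugation selects particles that sediment like healthy mitochondria. In parkin nulls, the mark lies mainly on swollen, disrupted muscle mitochondria, which may leave with the debris or fragment and stay in suspension. Neither the route nor the size of the loss is established, but it can conceal most of the accumulation. ATP5A recovery chiefly reports h, since the damaged organelles are depleted of that protein.

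To bring d close to h, **dissolve the membranes of whole flies before throwing away any pellet.**

1. Place 5–20 age-matched flies in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors.
2. Beat with 1.4 mm ceramic beads for three 10-second bursts, cooling between them, and rest on ice for 10 minutes.
3. Centrifuge at 21,000 × g for 5 minutes and take 90 µL of supernatant. Centrifuge this for 10 minutes at the same force and take 50 µL.
4. Blot 30 µg in LDS sample buffer, and divide each lane's signal by its total-protein stain.
5. Confirm specificity with Pink1-null flies, which should lack the signal.

To check for losses yourself, blot total lysate alongside every pellet and supernatant from both genotypes. Accept an enrichment only if the original difference survives it.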